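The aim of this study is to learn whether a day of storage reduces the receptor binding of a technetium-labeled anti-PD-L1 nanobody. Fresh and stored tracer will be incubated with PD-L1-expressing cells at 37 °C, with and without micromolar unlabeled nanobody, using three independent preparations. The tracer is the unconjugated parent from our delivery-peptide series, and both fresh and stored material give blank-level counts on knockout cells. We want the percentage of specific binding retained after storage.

Most analysts would start by subtracting blocked wells from total wells, and that is what we will do. The approach becomes unreliable when a cell-penetrating peptide creates off-receptor binding that excess nanobody can partly displace. Such conjugates need receptor-negative cells with and without blocker, so that the fall on those cells can be taken out. The present tracer is the peptide-free parent and leaves knockout cells at blank level, so it offers no such binding to correct for.

1. Fresh and stored samples will be assayed in triplicate with the same cell amount, nanobody concentration, blocker concentration, incubation time and temperature. An aliquot of each tracer dilution will be kept as a counting standard.
2. After unbound tracer has been rinsed away, surface activity will be collected in a cold acid wash and internalized activity in the cell lysate. Their sum will be the primary measure, and the separate values will be tabulated.
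3. Counts will be corrected for counter background and decay, then expressed as a percentage of added activity per matched cell amount. This prevents physical decay from being read as lost binding.
4. Specific binding will be calculated as mean total minus mean blocked binding. Its standard error will be √(SE of total² + SE of blocked²).
5. Blocked wells will be inspected as routine quality control. They should lie near background, and unexpectedly high values will prompt a check of washing and blocker dilution.
6. For each preparation, retention will equal 100 × stored specific binding / fresh specific binding. We will show all three values with their mean and confidence interval, treating the preparation as the unit of replication.

The report will describe these differences as receptor-specific binding. No additional blocked knockout arm is needed to answer the storage question.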